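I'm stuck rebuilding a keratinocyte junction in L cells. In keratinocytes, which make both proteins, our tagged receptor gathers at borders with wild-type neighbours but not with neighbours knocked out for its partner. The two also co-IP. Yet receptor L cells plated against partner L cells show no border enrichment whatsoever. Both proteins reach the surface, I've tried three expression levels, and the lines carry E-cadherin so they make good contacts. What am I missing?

Probably the partner in the receptor's own cell. Your knockout shows that the neighbour needs the partner, but the tagged keratinocyte still had its own copy. The partner may bind itself across the border and recruit the receptor in cis, or the two may have to pair before binding in trans. Both would fit the co-IP.

Coexpress the partner in your receptor L cells and plate them against partner-only, double-expressing and E-cadherin-only cells. Mix 1:1, label one population with a dye, and score mixed borders after about 24 hours, relative to a membrane marker so that overlapping membranes don't pass for enrichment.

Rescue against partner-only cells means the missing piece was partner in cis. If only double-expressing neighbours work, both proteins are needed on both sides. Include receptor-only against double-expressing cells too, in case only the neighbour needs both. Meanwhile, stain your existing partner line, since enrichment at its own shared borders would point to homophilic binding. Expressing tagged receptor in partner-knockout keratinocytes beside wild-type neighbours tests the cis requirement in the native setting.

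If nothing rescues, suspect a keratinocyte-specific cofactor, such as a junctional scaffold. Plate each L cell line against keratinocytes to find the deficient side, and fall back on knockout and rescue in keratinocytes if necessary.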